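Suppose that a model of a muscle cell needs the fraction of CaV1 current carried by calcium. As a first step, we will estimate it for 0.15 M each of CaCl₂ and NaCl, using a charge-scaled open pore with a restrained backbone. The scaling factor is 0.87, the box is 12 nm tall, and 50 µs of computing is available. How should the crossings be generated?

Crossings are rare, so they must be driven, and the resulting proportion will be exported to a more gently driven system. Such transfers are unsafe when the proportion arises from one traveller obstructing another, because the obstruction may withstand only so much force.

Calcium lodged in the filter is the obstruction here, and a large voltage probably either loosens it or helps sodium around it. The calcium share would come out too low, and the cell model would inherit a spurious sodium influx.

The size of the error has to be known from the pore's behaviour. It admits about 35 calcium ions per sodium at 100 mV, but about one at 200 mV. Allowing for calcium's double charge, that means roughly 99% of the current versus two thirds.

We therefore work at no more than about 100 mV. Dividing by 0.87 and 12 nm gives an input field of 9.6 mV/nm. Ten replicates of 5 µs should yield some 200 calcium crossings and a few sodium crossings. We pass on the fraction with its counting interval, labelled with its concentrations and effective voltage.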